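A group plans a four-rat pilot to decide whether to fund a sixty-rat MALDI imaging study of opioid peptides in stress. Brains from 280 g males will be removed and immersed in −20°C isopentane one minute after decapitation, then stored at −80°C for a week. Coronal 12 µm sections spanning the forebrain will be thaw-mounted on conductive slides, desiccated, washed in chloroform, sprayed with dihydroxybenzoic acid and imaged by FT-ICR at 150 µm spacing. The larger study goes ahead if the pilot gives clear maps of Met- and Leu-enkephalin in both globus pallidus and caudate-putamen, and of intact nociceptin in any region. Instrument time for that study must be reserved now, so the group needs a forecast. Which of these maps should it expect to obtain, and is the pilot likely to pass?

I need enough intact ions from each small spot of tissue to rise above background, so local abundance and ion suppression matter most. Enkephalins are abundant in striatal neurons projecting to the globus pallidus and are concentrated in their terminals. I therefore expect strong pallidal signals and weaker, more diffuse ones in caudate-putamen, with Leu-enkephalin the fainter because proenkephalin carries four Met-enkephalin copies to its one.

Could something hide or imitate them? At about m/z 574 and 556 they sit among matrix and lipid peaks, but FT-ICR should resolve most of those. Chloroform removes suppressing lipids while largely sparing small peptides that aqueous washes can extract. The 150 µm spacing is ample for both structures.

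All of this concerns peptide that is still whole when the matrix arrives, so I need to find the step that stops its breakdown for good. Freezing only pauses peptidases, and drying and chloroform come after the section has thawed. The enzymes can work during dissection and cooling, and probably again during mounting. Their products would appear at other masses, however good the instrument.

I could not tell from the protocol whether those short intervals matter. The experimental evidence, though limited, is that they do. Promptly frozen brain keeps its pallidal enkephalin signal but shows very little in caudate-putamen, and no intact nociceptin. Scarcity is not the whole explanation, because those signals appear when the enzymes are inactivated before freezing.

I therefore expect clear Met- and Leu-enkephalin maps in globus pallidus only, and the pilot as written will probably fail. The group should not book sixty rats on that preparation. For a fair pilot, it should heat-stabilize each fresh brain at 95°C, starting within a minute of decapitation, and then freeze it. The minor distortion is acceptable at this spacing. Comparing the ratio of dynorphin A(2–8) to its parent A(1–8) with that in an unheated brain would show whether breakdown has been reduced.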